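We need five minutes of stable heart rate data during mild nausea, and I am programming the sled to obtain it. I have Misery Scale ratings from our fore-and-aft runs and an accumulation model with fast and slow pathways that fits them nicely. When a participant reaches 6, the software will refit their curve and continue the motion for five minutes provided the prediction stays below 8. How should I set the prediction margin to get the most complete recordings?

No margin makes that extension dependable. Your model levels off by construction, whereas people can jump from an apparent plateau to vomiting within seconds of reaching 6.

Move your recording window earlier and end motion at the first rating of 5 or more, an untested safeguard. If nausea is indispensable, halt at 6 and record at rest. Even then, arrange consent, cleaning and spare recruitment for about a quarter of repeatedly tested participants retching or vomiting. That fraction is tentative, so check it by logging symptoms through recovery in your pilot.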